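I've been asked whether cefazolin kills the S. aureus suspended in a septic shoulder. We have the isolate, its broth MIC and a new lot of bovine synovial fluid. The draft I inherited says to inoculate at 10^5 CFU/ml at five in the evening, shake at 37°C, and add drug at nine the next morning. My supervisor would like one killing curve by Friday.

A quick run would probably pass off killing of visible clumps as the whole answer, although joints also hold microscopic aggregates. Shaken cultures reach 5–30 µm in about 6 hours and clump visibly by about 9, and this draft waits 16. I'll choose my dosing times by size instead. Labs disagree on timing, so first I'll image this isolate in our fluid before, at and after 6 hours. Then I'll dose one set at 5–30 µm and another once clumps show. Cefazolin may perform differently against each, so Friday's report needs two curves.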